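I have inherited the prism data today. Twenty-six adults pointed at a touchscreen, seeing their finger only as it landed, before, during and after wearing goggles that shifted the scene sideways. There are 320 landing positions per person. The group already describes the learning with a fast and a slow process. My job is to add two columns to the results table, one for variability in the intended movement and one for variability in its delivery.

Two fixed numbers would assume that noise stays level while people adapt. But putting on prisms loads the fast state, whose planning noise probably grows with its size. A constant fit would then exaggerate execution noise and shortchange planning, while still matching the learning curve.

I'll model landing position as both states plus execution noise of variance σ². Slow planning variance will be s², and fast will be s² + κ²x_f². In the Kalman likelihood, I can replace x_f² with the fast state's squared predicted mean plus its variance. Execution noise must also enter the error-driven update.

I need two rivals with κ = 0, one constant and one with execution variance σ² + λ²(previous error)². AIC may barely separate them from my model. More telling is the lag-one autocovariance of data minus noise-free trajectory, in 21-trial windows, averaged over people and set against matching simulations. An early rise means persistent planning noise, while a dip means corrected execution slips.

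The support comes from cursor rotations, so prisms need this check. If scaling holds, my table gets σ², s², κ and trial-averaged fast planning variance.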